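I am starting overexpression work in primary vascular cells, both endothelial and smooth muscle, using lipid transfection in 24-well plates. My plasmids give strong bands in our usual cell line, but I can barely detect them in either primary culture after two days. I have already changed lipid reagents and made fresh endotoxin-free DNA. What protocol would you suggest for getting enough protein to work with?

Delivery is probably only part of the limit. These cells sense cytosolic DNA and appear to silence its expression through TBK1/IKKε, which changing lipids does not address.

For endothelial cells, seed 40,000 per well and transfect the next day with only 100 ng DNA, or 2.5 µg per million cells. Work in complete medium, adding the kinase inhibitor MRT67307 to 5 µM just ahead of the complexes. Remove the complexes after 4 hours to spare the cells, and **renew the inhibitor in the fresh medium**, since it is needed until about 24 hours. Then wash it out and assay at 48 hours. Expect around four- to fivefold more protein.

For smooth muscle, seed 15,000 cells/cm², use 100–200 ng, and leave complexes on overnight with 2–5 µM MRT67307 or BX795, followed by the same washout.

Supporting data are modest, so titrate for each donor against drug-free transfections and match the empty-vector treatment. Both DNA and drug disturb innate signaling. For inflammation, autophagy or metabolism, verify recovery or choose another method.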